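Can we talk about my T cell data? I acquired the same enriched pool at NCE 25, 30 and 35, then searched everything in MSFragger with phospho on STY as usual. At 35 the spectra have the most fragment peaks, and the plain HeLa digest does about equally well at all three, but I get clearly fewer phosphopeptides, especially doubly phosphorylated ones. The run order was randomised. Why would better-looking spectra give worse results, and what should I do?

Most likely, NCE 35 strips phosphoric acid from the fragments. That creates extra peaks which a standard search doesn't credit, and doubly phosphorylated peptides suffer most. HeLa peptides have little phosphate to lose.

- Check a few peptides identified at all three energies for b and y ions shifted by 98 or 196 Da (divided by charge).
- Re-search all three runs in MSFragger's labile mode, with STY offsets of 0, 79.96633, 159.93266 and 239.89899, delta mass localisation and the -18.0106 fragment remainder. Remove variable phospho: at 35, intact fragments are scarce and keeping it tends to cost matches, while summed offsets cover multiple phosphates. At 25 and 30, also try keeping it. If 35 catches up, scoring was the problem.
- If it doesn't, and small or internal fragments dominate, the peptides are overfragmented.

For new runs, use whichever energy gives the most sites localised at 0.75 or better, probably near 30, or try stepped 25/30/35. Recovered identifications may still localise poorly, because phosphate loss resembles water loss, so run PTMProphet in lability mode without the phosphoric acid loss.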